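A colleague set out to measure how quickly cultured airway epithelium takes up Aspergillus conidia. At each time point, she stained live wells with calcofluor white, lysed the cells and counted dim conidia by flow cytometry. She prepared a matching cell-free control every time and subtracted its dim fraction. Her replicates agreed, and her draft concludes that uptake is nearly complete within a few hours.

These data do not establish that conclusion. Conidia outside epithelial cells can become poor at binding calcofluor during coculture. Cell-free controls never experience this, so subtracting them can leave apparent uptake near completion when real uptake is negligible. She should repeat the time course with prelabeled conidia, fix each sample, and stain membranes with fluorescent wheat germ agglutinin. Orthogonal views of confocal z-stacks through the entire cells will show which conidia are fully inside. She should report those as a percentage of all cell-associated conidia.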